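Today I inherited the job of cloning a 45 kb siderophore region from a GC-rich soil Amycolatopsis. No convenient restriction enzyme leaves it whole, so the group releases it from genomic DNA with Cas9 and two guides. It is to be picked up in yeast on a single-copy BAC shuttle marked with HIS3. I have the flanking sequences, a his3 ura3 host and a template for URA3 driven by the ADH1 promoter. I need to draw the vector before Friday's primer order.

I should bracket the complete pADH1-URA3 cassette with 1 kb arms and open the vector between promoter and coding sequence. Cas9 changes how the target is released, but yeast must still find it, and my BAC can still close on itself.

Could I get away with 50 bp hooks inside the cassette? Possibly, but I risk blank plates, and the roughly 130 bp allowance there leaves little room to lengthen them. Long arms with no URA3 would leave me sorting through empties. With the arms outside, end joining rebuilds a gene that is lethal on 5-FOA, and recombination discards it. Homology set back from the tips still works.

Both arms must therefore fall between my Cas9 cuts, run in their native order and direction, and preserve the outer genes' upstream regions. The short linker gets a site found nowhere else in the construct.

I will start with 0.1–0.2 µg linear vector and 2–4 µg cut DNA, plating spheroplasts on histidine-free medium with 1 mg/ml 5-FOA. I am extrapolating from slim evidence, so end and midpoint PCRs and a diagnostic digest will decide whether it worked.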